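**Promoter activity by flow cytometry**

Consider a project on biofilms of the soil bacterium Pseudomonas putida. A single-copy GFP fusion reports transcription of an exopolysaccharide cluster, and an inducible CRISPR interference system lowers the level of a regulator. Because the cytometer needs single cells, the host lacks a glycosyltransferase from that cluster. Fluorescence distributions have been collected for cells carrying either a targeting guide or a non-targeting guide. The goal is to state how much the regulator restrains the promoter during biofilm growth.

Take that figure from cells that can still make their matrix. Although both guides were tested in the same host, the missing enzyme may change how the promoter responds to losing the regulator. Such an interaction can yield an apparent twofold effect where intact cells show almost none. A cytometer will faithfully record it, however many events are collected.

1. Put the same reporter and each guide into a host with all matrix genes intact. These two strains provide the primary comparison.
2. Grow them alongside the two glycosyltransferase mutants, with equal induction and several independent cultures per strain. Confirm comparable knockdown in both hosts. Any other deletion made for convenience needs its own comparison.
3. Use the medium, temperature and aeration in which the biofilm forms. Shaken cultures may give a different answer from static ones.
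4. Harvest attached and free cells together, disperse them mechanically, and inspect them under a microscope. Treat all strains alike.
5. Gate on single cells and subtract the autofluorescence of reporter-free controls. Clumps can register as unusually bright cells, while discarding many clumps can exclude the main matrix producers. If many persist, cross-check with bulk fluorescence per unit of total protein.
6. Calculate one mean per culture. Report knockdown divided by control in the intact host, with a confidence interval and the absolute difference. Treat a ratio near one as no substantial transcriptional effect.
7. Run a two-way ANOVA on the log culture means, using guide and host as factors. Accept the easily dispersed host for this promoter and condition only if the interaction interval is narrow and close to zero. Otherwise, verify strains and gating, and keep the intact estimate.

The supporting evidence is narrow and comes from an enzyme reporter in a different species. The mechanism is unresolved, so let step 7 establish whether your own system is affected.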